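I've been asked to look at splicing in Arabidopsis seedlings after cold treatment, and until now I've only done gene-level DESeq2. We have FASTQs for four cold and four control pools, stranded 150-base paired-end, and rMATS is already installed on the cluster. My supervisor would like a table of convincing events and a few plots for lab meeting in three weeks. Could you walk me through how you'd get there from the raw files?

I'd align with STAR, run rMATS on the BAMs, filter hard and inspect the best events by eye. Four pools per group is a good design, and three weeks is enough.

In week one, get the alignments done.

- Run FastQC and MultiQC, and remove adapters with fastp. Ideally you'll have 40 million or more pairs per pool.
- Use TAIR10 with the Araport11 GTF, checking that chromosome names match. AtRTD3 covers more stress isoforms, but needs closer checking of junction support.
- Build the STAR index with --sjdbOverhang 149 and --genomeSAindexNbases 12. Align in two-pass mode to sorted BAMs with --alignIntronMax 10000, since plant introns are short.
- Confirm strandedness with RSeQC. Use DESeq2 to check that pools cluster by treatment and cold markers such as COR15A are induced.

In week two, call and filter events.

- Run rMATS with -t paired --readLength 150 --variable-read-length --allow-clipping, plus --libType fr-firststrand for dUTP libraries. Without the variable-length flag, trimmed reads are discarded.
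- Give cold as --b1, so positive IncLevelDifference means more inclusion in cold.
- From the JC files, keep events with FDR below 0.05, an absolute change in PSI (the fraction included) of at least 0.1, and at least ten junction reads in every pool.

In week three, inspect the top twenty in IGV, looking for consistent replicates and reads on every expected junction in at least one condition. rMATS builds events from the GTF, so it can call one significant even when your seedlings make only one of its two forms. Expect plenty of intron retention, and check that it isn't an overlapping gene or general intronic background. Make a bar chart of event types, a PSI heatmap and three or four sashimi plots with rmats2sashimiplot. Your table needs gene, event type, coordinates, group PSIs, their difference, read counts and FDR.

If you later want whole-transcript switches, Salmon with AtRTD3 and 3D RNA-seq is a good alternative. Ask now whether both groups were harvested at the same time of day, because the clock affects splicing too.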